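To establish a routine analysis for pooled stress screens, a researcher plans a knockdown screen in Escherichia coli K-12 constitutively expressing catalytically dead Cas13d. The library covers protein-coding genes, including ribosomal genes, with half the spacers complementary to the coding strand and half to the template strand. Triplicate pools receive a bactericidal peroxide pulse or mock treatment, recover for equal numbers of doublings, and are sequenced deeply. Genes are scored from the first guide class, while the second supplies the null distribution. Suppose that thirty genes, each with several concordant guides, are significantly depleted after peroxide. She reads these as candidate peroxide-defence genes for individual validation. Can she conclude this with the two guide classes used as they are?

The first thing to settle is what each guide can bind. Cas13d recognises RNA, and an mRNA has the sequence of the coding strand. A spacer complementary to the coding strand therefore pairs with the message, where the dead enzyme can hinder translation. A spacer complementary to the template strand has the same sequence as the message and cannot pair with it. Since Cas13d does not target DNA, that guide should not block transcription either. Her classes are the right way round.

The second class could still bind antisense transcripts, so a few may have real effects. To distort the null substantially, though, these would have to be widespread and differ between peroxide and mock. Scattered effects would mainly broaden it, making her calls more conservative. Off-target binding in the first class depends on each spacer's sequence, so it is a poor explanation for several guides agreeing on one gene.

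Next, the cells carrying those guides pass through a lethal pulse, and some lineages will disappear by chance. Deep sequencing cannot undo that bottleneck, but the null guides pass through it in the same pools and register its noise. Rare guides will be noisier, yet chance loss is unlikely to strike several for the same gene consistently across triplicates.

During recovery, knockdowns of ribosomal and other growth genes will fall behind regardless of peroxide. This would mislead her if she simply compared their final abundance with that of inactive guides. However, she has a mock arm grown for the same number of doublings, so the ordinary growth cost should largely cancel. Any extra loss suggests poorer survival or recovery after peroxide, both of which belong in a candidate list.

Finally, the counts are assigned to genes. Blocking translation in an operon can also reduce expression of a neighbour, and concordant guides would share that effect. This would prevent her from claiming that each gene is proven responsible, or that its product directly detoxifies peroxide, but she is only nominating genes for individual validation.

Yes, she can keep both guide classes as they are and take the thirty forward as candidate peroxide-defence genes.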